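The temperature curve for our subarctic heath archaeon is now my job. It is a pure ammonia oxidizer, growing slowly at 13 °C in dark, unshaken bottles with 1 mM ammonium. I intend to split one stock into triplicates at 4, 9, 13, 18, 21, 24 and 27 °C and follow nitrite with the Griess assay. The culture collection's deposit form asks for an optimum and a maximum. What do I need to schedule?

My first instinct is to run each bottle once and write down the winner, but that only tells me what the cells do shortly after warming. In a cold-adapted soil archaeon like ours, the early winner can lose speed at each transfer, even past the second passage. Slightly warmer cultures can be active at first and barely move after one transfer. I could overstate both numbers on the form.

So most of my planning has to go into subcultures. I'll carry forward the fastest set and the next warmer one without changing their temperatures, using a well-mixed 20% inoculum at 600–700 μM nitrite. For each passage I'll fit the linear stretch of the semi-log nitrite plot. A temperature whose slopes keep dropping is out, and the next cooler one takes its place. That could lower my optimum by about 3 °C. The maximum must also be a temperature that survives this test.

I'll reserve the 4 °C shelf for at least a year, prepare medium for three passages to begin with, and enter the fastest temperature with steady slopes as the optimum.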